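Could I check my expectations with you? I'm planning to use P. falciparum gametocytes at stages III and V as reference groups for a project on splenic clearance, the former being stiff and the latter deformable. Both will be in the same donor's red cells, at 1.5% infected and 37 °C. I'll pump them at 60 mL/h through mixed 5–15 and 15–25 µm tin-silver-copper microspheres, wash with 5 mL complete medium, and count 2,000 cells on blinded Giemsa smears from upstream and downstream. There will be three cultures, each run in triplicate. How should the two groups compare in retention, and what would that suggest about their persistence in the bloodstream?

Let's follow the cells through and ask what, besides stiffness, could hold them back. We start with the beads, since copper and silver ions can harm cells. The alloy is mostly tin, though, and at 1 mL/min we have only minutes of contact in buffered, protein-containing medium. Enough toxicity or sticking to erase a large stage difference is unlikely.

Next comes the wash. Cooling and rising pH can make stage V gametocytes activate and round up, increasing their retention. We are working at 37 °C, so with the wash equally warm, that should be minor.

Finally, do beads represent a spleen? Their gaps demand much the same squeezing as splenic slits, although they lack macrophages and repeated passages. That limits our conversion of percentages into clearance rates, but gives us no reason to reverse the mechanical ranking.

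So we expect stage III to be retained substantially more than stage V, calculating retention as one minus the ratio of downstream to upstream parasitaemia. From about 30 gametocytes per upstream count, stage III should fall sharply while stage V falls much less. That suggests mature gametocytes can cross the spleen and persist in blood, available to mosquitoes, whereas stage III would be readily removed if released from their usual sequestration in bone marrow.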